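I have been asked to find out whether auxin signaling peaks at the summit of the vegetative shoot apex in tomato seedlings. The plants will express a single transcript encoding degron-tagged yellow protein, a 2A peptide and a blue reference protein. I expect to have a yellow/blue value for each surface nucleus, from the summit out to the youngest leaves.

A low ratio need not mean degradation. In Arabidopsis inflorescence meristems, one such reporter dips centrally without any degron, and the cause is unknown. Whether tomato seedlings do this is an open question, so I need my own baseline. I'll make a degron-free line with the same promoter, colors and linker, image it identically, and compare center-aligned maps, each divided by its mean. If the control is level, I'll take the sensor at face value. If it sags at the summit, I won't claim an auxin peak without an independent readout.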